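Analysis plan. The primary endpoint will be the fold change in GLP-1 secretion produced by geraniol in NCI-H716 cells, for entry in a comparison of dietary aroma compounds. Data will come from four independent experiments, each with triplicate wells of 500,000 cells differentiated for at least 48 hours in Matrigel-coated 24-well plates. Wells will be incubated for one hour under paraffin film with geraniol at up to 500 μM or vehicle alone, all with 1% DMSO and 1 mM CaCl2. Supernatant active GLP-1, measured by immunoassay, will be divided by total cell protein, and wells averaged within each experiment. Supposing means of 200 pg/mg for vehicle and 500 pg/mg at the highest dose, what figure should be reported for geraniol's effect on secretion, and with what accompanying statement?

We have 500 divided by 200, or 2.5, so the question is whether the extra 300 pg/mg represents secretion.

Could it be leakage? If basal release is roughly 5–10% of stores per hour, we would need about 8–15% of cells to empty. Geraniol does enter membranes, but 500 μM is about 77 mg/L, roughly a tenth of its water solubility. Rapid lysis generally takes millimolar concentrations, while submillimolar growth inhibition and apoptosis develop over many hours or days. The margin is not huge, but one hour makes leakage the less likely explanation, and DMSO is matched.

Could something disappear during that hour? DPP-4 can degrade active GLP-1, but picomolar peptide is far below enzyme saturation, so both arms should lose similar fractions and preserve the ratio. Some geraniol may enter the film or plastic, which makes the dose nominal without creating a response.

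We should report a 2.5-fold increase over vehicle, with a confidence interval from the four experiment-level log ratios. The statement could read: “Geraniol at a nominal 500 μM, the highest dose tested, raised one-hour active GLP-1 release from NCI-H716 cells from 200 to 500 pg/mg protein (1% DMSO throughout, four independent experiments). Membrane integrity was not measured.” Comparisons with other compounds should use matching concentrations.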